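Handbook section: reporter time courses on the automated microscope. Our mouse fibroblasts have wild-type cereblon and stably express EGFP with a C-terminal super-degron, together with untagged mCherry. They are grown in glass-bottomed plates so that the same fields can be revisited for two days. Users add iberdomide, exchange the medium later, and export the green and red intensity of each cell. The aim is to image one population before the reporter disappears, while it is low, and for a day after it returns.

Use 10 nM iberdomide for about 6 h as your starting condition, because the dose decides whether the medium exchange works.

1. Put 1, 3 and 30 nM in neighboring wells. Going far higher gains little, since even mouse cereblon halves the reporter in roughly half an hour at 10 nM.
2. Rinse every dose into drug-free medium. Wash vehicle wells identically to account for handling, and leave some wells on drug to show continued depletion.
3. Image before dosing and 0, 3, 6 and 24 h after rinsing. Never skip 6 h: after 0.1–1 μM, cells brighten at 3 h and then dim again, even if washed twice.
4. Divide background-subtracted EGFP by mCherry, using geometric means of red cells, to correct for expression. Express this relative to vehicle.
5. Adopt the lowest dose that depletes enough and holds its 3 h level at both later times. At 10 nM, expect roughly 70% of baseline from 3 h through 24 h.
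6. If the signal sinks again, reduce the dose first, because more intensive washing is untested.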